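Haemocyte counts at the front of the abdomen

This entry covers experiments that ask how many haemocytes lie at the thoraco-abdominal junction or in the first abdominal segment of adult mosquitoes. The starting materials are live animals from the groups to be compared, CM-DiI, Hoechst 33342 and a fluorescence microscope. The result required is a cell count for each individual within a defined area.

1. Inject about 75 µM CM-DiI and 0.75 mM Hoechst 33342 in PBS through a small puncture outside the scoring area, to limit nearby damage. Allow 20 minutes at 27°C for labelling in the live animal.
2. Anaesthetise with cold and leave the body whole. Dissection disrupts flight muscle, which then incorporates CM-DiI and masks adjacent haemocytes. Do not trust rinsing or fixative to prevent this.
3. Secure the mosquito dorsal side up and part its wings to expose the junction. Keep pressure off the thorax to protect the muscle.
4. Count promptly through the cuticle. Use fixed landmarks so that animals are comparable, and confirm nuclei where possible.
5. Check visibility in every group, because deep cells and those under dark cuticle can escape detection. Prepare all groups alike.
6. Leave anatomical dissection until last. To measure what it costs, recount the same individuals, subtract each dissected count from its intact count, and look for newly bright fibres. There is no established correction factor.

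Ordinary dissection remains acceptable farther back in the abdomen, away from the flight muscles.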